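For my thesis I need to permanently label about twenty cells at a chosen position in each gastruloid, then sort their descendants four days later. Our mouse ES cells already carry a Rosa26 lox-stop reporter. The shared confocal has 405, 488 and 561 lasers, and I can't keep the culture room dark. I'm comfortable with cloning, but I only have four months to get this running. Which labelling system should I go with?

I'd go with doxycycline-inducible, PhoCl-caged Cre, delivered by piggyBac into your reporter cells. Build it as Cre-PhoCl-ERT2-ERT2, with full-length Cre and about seven glycine-serine residues between the ERT2 domains, so one cut removes both anchors. The flanked ER-PhoCl-Cre-PhoCl-ER can photoconvert without recombining in stable cells, possibly because it needs two cuts. PhoCl responds to your 405 laser, tolerates ordinary room lighting much better than blue-light systems, and lets you look with 488 and 561. Its weaknesses are modest recombination efficiency and some dark leak, so test both early.

1. Spend the first three weeks cloning and testing it transiently in monolayers. Use 1 µM 4-hydroxytamoxifen as a positive control, since it opens the ER cage without light.
2. In month two, select and screen about 24 clones in tetracycline-free conditions, favouring low-copy ones because leak rises with expression. Keep those with good reporter switching, minimal background five to six days after induction and normal gastruloid elongation. Aim for background well below 0.1%, because in a 5,000-cell gastruloid even that means five false founders. This design may not get that low.
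3. In month three, calibrate in gastruloids. Titrate a 24-hour doxycycline pulse from about 25 ng/mL and wash out, then hold them in microwells and promptly scan a small region with a range of 405 doses. Fading green PhoCl fluorescence tells you the light is working, but only the reporter shows recombination. Count labelled cells a day or two later and adjust the region to give about twenty founders.
4. Keep month four for sorting, pooling gastruloids and including induced, unilluminated controls. Check that the inducible construct still expresses at your chosen stage, as silencing during differentiation is common.

The 405 beam also activates cells above and below the focus, so target a surface near the coverslip and check the patch with a z-stack.

I'd clone an inducible Magnet-based PA-Cre alongside as a fallback, and switch if PhoCl is too weak or leaky by week six. It works with gentle 488 illumination, but needs foil-wrapped plates and red-light handling while the protein is present. CreERT2 with a caged tamoxifen analogue is attractive if you already have that line, though the released drug can spread to neighbours. Photoconvertible H2B-Dendra2 is simpler for following cells for a day or two, but four days of division will probably dilute it too far.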